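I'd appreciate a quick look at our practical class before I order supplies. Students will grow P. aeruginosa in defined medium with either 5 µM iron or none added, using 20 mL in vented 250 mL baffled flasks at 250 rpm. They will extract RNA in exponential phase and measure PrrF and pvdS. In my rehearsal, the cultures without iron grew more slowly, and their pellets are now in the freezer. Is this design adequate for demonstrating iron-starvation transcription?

Leaving out iron is the standard approach, and its weakness appears during anaerobic growth on nitrate. There, cells can nearly stop dividing with little rise in PrrF or pvdS, and adding calprotectin to replete medium works better, although reports vary among labs. Your shallow, vigorously shaken cultures are aerobic, so go ahead with omission.

Acid-wash the flasks and prepare one batch of medium without iron. Split it and supplement half to 5 µM. Wash the inoculum in the unsupplemented medium to limit carryover, then start both conditions at equal density, with at least three independent cultures apiece. Keep your volume and shaking speed, and collect cells while they are still growing exponentially.

Have students normalize both targets to a stable reference gene and express the results relative to the supplemented flasks. Both should rise clearly. Check that with your frozen pellets before the class, since slow growth alone does not demonstrate induction. If the rise is weak, look first for iron contamination in the water, reagents, or glassware.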